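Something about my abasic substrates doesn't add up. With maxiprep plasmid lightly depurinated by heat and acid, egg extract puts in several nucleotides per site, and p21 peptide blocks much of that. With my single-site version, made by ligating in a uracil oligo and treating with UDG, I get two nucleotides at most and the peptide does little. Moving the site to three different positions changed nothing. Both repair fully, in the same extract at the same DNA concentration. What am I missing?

My best bet is topology. The maxiprep is supercoiled, while the ligated circle is relaxed wherever you put the site. In egg extract, relaxed circles tend to give patches of one or two nucleotides, whereas negative supercoiling favors longer ones. That would fit your peptide result, since longer patches generally need PCNA. The mechanism is uncertain, but starting topology can matter even though the extract relaxes DNA quickly.

The depurinated plasmid may also carry more than you are counting. Heat and acid produce strand breaks, and maxipreps bring their own nicks and oxidized bases. PCNA-dependent synthesis at those would inflate your nucleotides per site, as would undercounting the sites. Less likely, UDG remains bound and biases repair, which phenol extraction would fix.

Supercoil half your uracil construct with gyrase and ATP for about three hours at 37 °C, and mock-treat the rest. Phenol-extract both, confirm supercoiling on a gel without ethidium, then treat with UDG. Run them alongside untreated and depurinated maxiprep and a sample relaxed with topoisomerase I before depurination. Test each with and without peptide, and count sites from the closed fraction surviving APE1.

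If synthesis follows supercoiling, match and report the topology from now on. If it appears in untreated maxiprep or follows depurination regardless of topology, purify closed circles, depurinate more gently and subtract the background. Avoid heating abasic DNA afterward, as it breaks easily.

Should that leave it ambiguous, try an AT-rich downstream sequence, which can lengthen patches even on relaxed DNA. Also include a tetrahydrofuran version in both topologies, which forces long-patch repair and checks that the peptide works on your construct.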